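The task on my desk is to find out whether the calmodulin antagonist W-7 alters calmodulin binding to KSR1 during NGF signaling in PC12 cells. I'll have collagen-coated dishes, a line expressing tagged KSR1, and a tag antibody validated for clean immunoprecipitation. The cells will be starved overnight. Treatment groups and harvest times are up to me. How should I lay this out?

Antibody specificity would normally come first, but this one is already validated. My difficulty is that I'm testing a drug against a moving background. A stimulus may join proteins or part them, and a drug that freezes the process will appear to do the opposite of whichever it is.

In fibroblasts with excess KSR1, EGF promptly parts calmodulin from the scaffold. The antagonist CGS9343B stops this without touching resting binding, so treated cells yield more complex, even after hours of precipitation. NGF and W-7 might do likewise, though that's only a suspicion. With stimulated dishes alone, I could misreport failed release as tighter binding.

I'll first compare 1 mM calcium with 1 mM EGTA in lysis and washes, so that my buffer doesn't conceal the interaction. Next comes NGF without drug for 0, 1, 5 and 10 minutes, longer if binding is still shifting. Once I know when the change is complete, I'll harvest vehicle and W-7 cultures, each with and without NGF, in three independent experiments. Using calmodulin per precipitated KSR1, I'll ask separately whether W-7 moves the baseline and whether it shrinks the change caused by NGF.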